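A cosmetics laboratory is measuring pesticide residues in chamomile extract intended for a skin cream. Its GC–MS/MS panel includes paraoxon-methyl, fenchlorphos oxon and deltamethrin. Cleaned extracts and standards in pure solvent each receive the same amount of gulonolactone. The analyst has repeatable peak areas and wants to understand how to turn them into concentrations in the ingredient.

A peak arises from analyte that survives both preparation and measurement. Its area is k × p × m × c, where c is the true concentration, k the solvent calibration slope, p the preparation recovery and m the response in matrix relative to solvent. Solvent calibration therefore reports pmc.

At equivalent concentrations, after subtracting unspiked responses, a solvent standard gives A = kc, a post-cleanup spike gives B = kmc, and a pre-extraction spike gives C = kpmc. Hence m = B/A, p = C/B and apparent recovery is C/A.

The usual assumption is that matrix raises m for oxons and protectant brings it to one. Yet for paraoxon-methyl and fenchlorphos oxon, m can be near 0.5 with gulonolactone in both solutions. The protectant–matrix combination may itself suppress them while benefiting deltamethrin.

That explanation is unproven, and chamomile may differ. Measure A, B and C in triplicate around your limit, with and without protectant. Require C/A of 70–120% and RSD within 20%. If m is responsible for failure, omit protectant or calibrate in matrix, then verify with an independent spike at the limit.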